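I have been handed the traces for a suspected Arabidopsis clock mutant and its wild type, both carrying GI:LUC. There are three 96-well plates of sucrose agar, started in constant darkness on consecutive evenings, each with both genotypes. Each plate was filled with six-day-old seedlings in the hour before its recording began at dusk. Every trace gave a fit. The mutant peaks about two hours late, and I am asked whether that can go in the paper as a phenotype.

Three start dates and a late peak make me want to look at the loading times. When seedlings sit in wells of sucrose agar through additional light/dark cycles, their rhythms in darkness can damp sooner, fail to fit more often and peak roughly an hour later per cycle over the first few days. Had all three plates been filled together, the last would have waited two cycles, and I would hesitate to pool them.

But each was filled just before its own run, with seedlings of the same age. None spent an extra cycle in the wells, so that explanation is out and the ordinary analysis will do.

I will fit one window of at least three cycles to all traces by FFT nonlinear least squares, take phase from the second circadian peak, and compare genotypes with plate as a block. Everything fitted, so the plain mean relative amplitude error represents every seedling. I will compare periods too, since a slower clock also peaks later. If the delay holds across plates, I will report it with its confidence interval.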